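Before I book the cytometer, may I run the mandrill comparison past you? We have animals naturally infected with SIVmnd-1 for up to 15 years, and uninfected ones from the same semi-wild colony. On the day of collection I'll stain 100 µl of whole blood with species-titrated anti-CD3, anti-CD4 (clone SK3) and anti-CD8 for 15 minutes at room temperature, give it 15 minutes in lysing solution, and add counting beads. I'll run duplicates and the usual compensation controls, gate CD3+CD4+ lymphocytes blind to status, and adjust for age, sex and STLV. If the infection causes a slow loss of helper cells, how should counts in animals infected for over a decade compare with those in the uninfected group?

The first thing I wonder is whether a helper cell could survive but drop out of the CD4 gate. SIV can down-regulate CD4 in the cells it infects, but productively infected cells are a small share of circulating helpers, roughly one percent or less. Mimicking a loss of a quarter or a third would need a much broader change. African green monkeys do down-regulate CD4 widely as their cells become memory cells, but that also happens without infection, and I wouldn't assume it applies to mandrills. To mislead here, it would have to be extensive and greater in infected animals of the same age. That seems unlikely, and the panel already offers a check, because those cells would accumulate in the CD3+ double-negative or CD8-dim populations while total T-cell numbers were preserved.

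I also wonder about viral envelope masking the SK3 epitope, which overlaps the gp120-binding region. Circulating envelope should occupy far too little CD4 to turn a bright cell negative, and the antibody has been titrated for this species. Same-day staining with lysis and beads, without a wash, also leaves little opportunity for selective cell loss.

So if infection causes a slow loss, I'd expect animals infected for over a decade to have lower absolute CD3+CD4+ counts than comparable uninfected animals, with recently infected animals closer to the uninfected level. As a rough illustration, a loss of 2 to 3% a year would leave counts about 20 to 30% lower after twelve years, with plenty of overlap between individuals. The CD4 percentage and CD4:CD8 ratio would probably be lower too, and none of this need imply clinical disease. I'd book the cytometer as planned and record CD4 brightness and double-negative counts from the same tubes.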